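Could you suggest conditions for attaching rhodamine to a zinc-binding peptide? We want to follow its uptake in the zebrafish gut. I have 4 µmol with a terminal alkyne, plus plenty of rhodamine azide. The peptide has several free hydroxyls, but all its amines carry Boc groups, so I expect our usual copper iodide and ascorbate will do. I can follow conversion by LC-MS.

The zinc binding is reason enough to include 2,2′-bipyridine in your first attempt. Even with the amines blocked, neighboring hydroxyls and amides may capture your small charge of copper and leave you with no conjugate.

For the whole batch, use 0.5 mL of DMF and 8 µmol of azide under argon. As a first guess, add 0.8 µmol of copper(I) iodide premixed with 0.8 µmol of bipyridine, then 1.6 µmol of sodium ascorbate. Support for this is limited and labs' experiences vary, so first try small portions with and without ligand.

Sample after two hours at room temperature, heating to 60°C if the reaction lags. You want a rhodamine-absorbing peptide peak whose neutral mass equals both reactants combined. If none appears, test whether your peptide inhibits the coupling of a simple alkyne. If it does, try more complex or THPTA.

Isolate confirmed product on C18 (10–90% acetonitrile in water, 0.1% TFA). Deprotect for two hours at room temperature in 1:3 concentrated hydrochloric acid and isopropanol, and purify again.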